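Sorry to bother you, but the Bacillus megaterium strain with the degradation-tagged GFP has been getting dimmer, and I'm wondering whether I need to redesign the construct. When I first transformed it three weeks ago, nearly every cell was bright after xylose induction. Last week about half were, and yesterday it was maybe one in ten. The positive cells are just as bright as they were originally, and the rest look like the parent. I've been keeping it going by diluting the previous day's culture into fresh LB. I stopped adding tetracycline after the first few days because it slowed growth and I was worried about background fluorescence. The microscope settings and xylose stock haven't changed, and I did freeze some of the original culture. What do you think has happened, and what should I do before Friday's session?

This looks like plasmid loss, and you shouldn't need to redesign anything. B. megaterium readily loses plasmids without selection, and the cured cells outgrow the rest. A shrinking fraction of fully bright cells fits that, whereas a problem with the tag or inducer would tend to dim them all.

1. Today, streak the frozen stock on LB with tetracycline at your original concentration, usually 10 µg/ml. Keep the plates dark, since the drug is light sensitive.
2. To confirm the cause, plate the current culture on plain LB and patch about 50 colonies onto tetracycline. Roughly one in ten should grow. If most do, suspect a mutated or rearranged plasmid, though restarting is still the fix.
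3. Test two or three colonies from the frozen stock with xylose, and freeze several vials of a uniformly bright one.
4. On Thursday, start an overnight with tetracycline. On Friday, dilute about 1:100 with selection and induce as usual, typically with 0.5% xylose at an OD600 of 0.3 to 0.4.
5. Wash the cells and image on antibiotic-free pads, which deals with the background. A few hours without selection is fine.

If the stock fails, recover resistant colonies from the current culture and screen for brightness, or retransform. From now on, start each experiment from a fresh streak, and allow a little extra time for the slower growth.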